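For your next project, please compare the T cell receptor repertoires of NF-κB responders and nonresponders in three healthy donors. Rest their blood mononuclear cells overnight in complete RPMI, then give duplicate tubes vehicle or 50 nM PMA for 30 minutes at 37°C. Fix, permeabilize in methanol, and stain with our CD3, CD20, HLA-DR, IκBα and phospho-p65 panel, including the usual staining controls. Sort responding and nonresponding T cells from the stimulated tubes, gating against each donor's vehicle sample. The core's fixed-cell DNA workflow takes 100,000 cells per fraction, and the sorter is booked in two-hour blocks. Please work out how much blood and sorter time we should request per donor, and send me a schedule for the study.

Both requests depend on the rarer fraction, so I need to know how many T cells will fail to respond. Sorting responders from nonresponders makes sense for repertoires when the stimulus acts through the receptor and divides the population. PMA activates protein kinase C directly, and at 50 nM for 30 minutes I expect nearly every healthy T cell to degrade IκBα, whatever its receptor.

If I assume a million mononuclear cells per millilitre, 60% T cells, half lost in preparation and 70% sort recovery, I get about 200,000 sorted T cells per millilitre. With 10% nonresponders, I need 5 mL for each stimulated sample. At 1%, I need 50 mL and about 80 minutes at 5,000 events per second, and at 0.1%, half a litre and fourteen hours. Worse, a tail that small could consist largely of damaged or poorly stained cells, and any repertoire difference might just reflect naive and memory proportions.

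Fixed DNA worries me less, since the core's workflow is built for it. PMA can lower CD3, but staining after permeabilization should still identify T cells, and CD20 excludes B cells. Lowering the dose would create nonresponders, although it would select on signalling threshold and change the question. I am fairly confident the fraction will be scarce, but cannot guess it within tenfold.

I will request 10 mL per donor and no sorter time yet, and run the exact protocol on an analyser in week one, counting intact T cells that remain IκBα-high and phospho-p65-low. If each donor has a distinct population of at least 3%, I will request 70 mL, covering duplicate vehicle and stimulated tubes, and one two-hour block per donor. Sorting would take weeks two and three, sequencing weeks four to six, and analysis week seven. If there is only a thin tail, I will bring back the plots and propose CD3/CD28 crosslinking before we draw more blood.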